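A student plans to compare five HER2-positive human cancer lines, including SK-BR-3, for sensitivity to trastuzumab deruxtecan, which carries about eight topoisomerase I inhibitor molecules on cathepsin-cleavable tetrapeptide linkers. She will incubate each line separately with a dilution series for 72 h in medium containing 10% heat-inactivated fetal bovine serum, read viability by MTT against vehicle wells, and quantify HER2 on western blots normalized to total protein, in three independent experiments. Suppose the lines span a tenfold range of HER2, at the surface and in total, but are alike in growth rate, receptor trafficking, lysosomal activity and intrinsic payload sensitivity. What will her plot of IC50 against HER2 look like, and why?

A 72 h MTT assay suits small drugs that enter cells freely and act quickly. Using it to measure targeted delivery assumes that the payload stays attached outside the cell and has time to act once inside.

The first assumption would fail if the medium cut the linker, because the released drug is membrane permeable and would kill regardless of HER2. However, this tetrapeptide is stable in serum and is cleaved mainly by lysosomal cathepsins, which work poorly in neutral medium containing serum protease inhibitors. Heat inactivation reduces enzyme activity further. As a rough estimate, 1% release from 1 nM conjugate gives 0.08 nM payload, well below the nanomolar levels usually needed. Leakage could matter at tens to hundreds of nanomolar, but HER2-rich cells typically respond far below that, so it should not erase the trend.

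Timing also matters, because topoisomerase I damage needs DNA replication and arrested cells still reduce MTT. Curves may therefore have raised floors at 72 h, and any line that never crosses 50% should be shown as a limit. With growth and payload sensitivity matched, though, this should not reorder the lines.

She should see IC50 fall as HER2 rises, with the richest line, plausibly SK-BR-3, most sensitive. More receptors internalize more conjugate at a given dose, so less is needed to reach the same damaging amount of payload. Expect a downward trend on log-log axes, though not necessarily a tenfold IC50 span, since receptor saturation can make the lowest expressers disproportionately resistant.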